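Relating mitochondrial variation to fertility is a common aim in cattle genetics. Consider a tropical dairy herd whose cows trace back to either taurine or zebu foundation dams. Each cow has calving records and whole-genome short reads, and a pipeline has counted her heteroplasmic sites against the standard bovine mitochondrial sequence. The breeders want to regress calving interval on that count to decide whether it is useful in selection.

The standard reference is taurine, whereas some of these cows carry deeply divergent zebu mitochondria. Expect their counts to be inflated, even with high coverage, stringent mapping quality and a 15% allele cutoff. The regression could then mistake ancestry for an effect of heteroplasmy. First place every cow on a coding-region tree, realign her reads to a complete reference from her own lineage, and recount. Only these counts should enter filtering or modelling. Because the supporting evidence is narrow, measure the inflation in this herd by aligning both lineages to both references.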